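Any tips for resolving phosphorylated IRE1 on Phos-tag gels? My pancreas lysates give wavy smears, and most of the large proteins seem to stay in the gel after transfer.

The waves most likely come from EDTA, salt or other contaminants in the lysate, and the poor transfer from Phos-tag holding on to proteins until you remove its metal.

Use EDTA-free lysis buffer with protease and phosphatase inhibitors. Homogenise snap-frozen pancreas quickly, spin hard, avoid the fat layer and heat promptly in sample buffer. Load 20 to 30 µg, with sample buffer in empty lanes, and omit ordinary prestained ladders, which distort their neighbours. If waves persist, clean up by methanol/chloroform precipitation. Smearing on an ordinary gel too suggests proteolysis, a common problem in pancreas, so prepare fresh lysates.

Start with 5% acrylamide, 25 µM Phos-tag and 50 µM MnCl2, freshly cast, and run at 100 V for about three hours. Wash the gel three times for ten minutes in transfer buffer containing 10 mM EDTA, then once without. Wet transfer to PVDF overnight at 30 V in the cold, with 10% methanol and 0.05% SDS, and stain the gel afterwards to check.

Probe for total IRE1, including thapsigargin-treated cells and a lambda phosphatase control to identify the shift. If resolution remains poor, immunoprecipitate IRE1 first or try zinc Phos-tag in a Bis-Tris gel.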